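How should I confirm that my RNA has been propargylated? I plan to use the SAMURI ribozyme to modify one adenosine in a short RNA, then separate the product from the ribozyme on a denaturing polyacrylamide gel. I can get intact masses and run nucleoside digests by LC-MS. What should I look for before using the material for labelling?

Best answer: Measure both before and after the gel, because the expected mass changes. Short RNA propargylated at adenosine N3 reads +38 Da when fresh and +28 Da after gel purification. The lighter product still clicks, so insisting on the calculated +38 Da could make you throw away a good preparation.

1. Directly after a one-hour reaction, take a mass spectrum of a crude aliquot alongside unmodified RNA. Expect a difference of 38 Da.
2. Measure the purified material, this time expecting 28 Da.
3. Test for the alkyne. Combine 10 μM RNA, 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1) for 1 hour at 37 °C. Look for a gel shift against unclicked product, since the modification alone moves the band.
4. For digests of purified RNA, extract m/z 296.13. Searching at 306.12, the intact adduct, misses the product. So does looking for a new peak at 260 nm, as it co-elutes with guanosine and probably absorbs weakly.

The likely explanation, inferred from masses and reactivity, is that water opens the alkylated ring (net +56 Da), which then loses a formyl group (net +28 Da). Whether the workup drives this or just allows time for it is unsettled. In stored, long-incubated or gel-free samples, look for +38, +28 and possibly +56 Da.

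Should you need the intact adduct, split a fresh sample. Gel-purify half, hold half in pH 7.5 buffer at the elution temperature for the same period, and measure both. If the purified half converts much more, try gel-free purification and remeasure. If both convert similarly, use fresh material. If neither converts, keep expecting +38 Da. This comparison guides handling without proving a structure.

For labelling, you only need a working alkyne. If your +28 Da RNA clicks, keep it and use it.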